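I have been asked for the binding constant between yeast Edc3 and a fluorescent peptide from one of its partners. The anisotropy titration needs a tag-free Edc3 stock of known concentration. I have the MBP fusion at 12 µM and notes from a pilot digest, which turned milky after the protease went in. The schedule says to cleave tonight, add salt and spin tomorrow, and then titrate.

My binding constant depends on having dissolved Edc3, and that spin could discard it. Edc3 condenses below 1 µM and resists salt and glycerol, so modest dilution won't rescue it either. Arginine dissolves its condensates, with less needed after an hour than after a day. I'll cleave aliquots today and add 0 to 750 mM pH-adjusted arginine within an hour of clouding. I'll keep the lowest dose whose supernatant gel band nearly matches the unspun sample. Since arginine might also weaken binding, I'll titrate today at two arginine concentrations.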